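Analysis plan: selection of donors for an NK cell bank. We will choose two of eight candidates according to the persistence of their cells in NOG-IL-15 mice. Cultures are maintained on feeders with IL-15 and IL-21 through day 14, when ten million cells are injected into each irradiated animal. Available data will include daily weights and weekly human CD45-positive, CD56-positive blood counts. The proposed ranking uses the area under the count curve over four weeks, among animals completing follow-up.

Cytokine exposure continues right up to injection, which threatens the ranking. Cells transferred in that activated state can provoke donor-dependent weight loss within 48 hours. Analysing only completers would then conceal selective removal from particular groups.

We therefore amend the preparation. Surplus cultures from every candidate will be washed on day 12 and held for two days without IL-15 or any other cytokine. Doses will be based on viable counts at harvest. Release requires reduced CD69 and preserved CD16, NKp46, NKG2D and CD38 relative to unrested aliquots. Mice will receive 0.9 Gy four days before transfer.

Because support is limited and findings vary among laboratories, each donor will first be piloted against irradiation-only controls. Weights will be taken before irradiation, at injection and daily. We expect stable weight and undetectable plasma human interferon-gamma. Persistent cell-related loss will prompt a uniformly longer rest, up to four days, subject to viability.

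Only then will donors be ranked, with every removal reported by donor and day. Peak counts differing by tens of times will not alone justify exclusion.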